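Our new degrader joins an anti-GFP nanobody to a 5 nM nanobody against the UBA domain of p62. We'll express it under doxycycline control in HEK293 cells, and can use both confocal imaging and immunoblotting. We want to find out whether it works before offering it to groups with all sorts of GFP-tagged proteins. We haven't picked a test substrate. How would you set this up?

You want a general verdict on a tool that borrows a self-assembling protein. A binder can cost such a protein its assembly, however remote the epitope, and the tool may then succeed only where the target does the clustering instead. For you, what must be clustered is p62's LC3-interacting motifs. Testing only an organelle could make the degrader look universal, while testing only a soluble protein could make it look dead.

Both impressions are possible, because a UBA nanobody can disrupt p62 oligomers with PB1 intact. Its degrader clears mitochondria and self-oligomerizing cargo, yet misses soluble and even chemically multimerized cargo. That is one binder's behaviour, with the mechanism and the density threshold both unknown.

So use three mCherry-GFP substrates: soluble, self-oligomerizing and mitochondrial. Score red-only puncta and protein loss, with p62 fused directly to the anti-GFP nanobody as the positive control, and verify dependence on p62 and ATG5. Also check by size exclusion whether excess UBA nanobody shifts p62 toward the K7A/D69A mutant. If it does, and only the dense substrates disappear, offer the degrader for densely assembled targets only.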